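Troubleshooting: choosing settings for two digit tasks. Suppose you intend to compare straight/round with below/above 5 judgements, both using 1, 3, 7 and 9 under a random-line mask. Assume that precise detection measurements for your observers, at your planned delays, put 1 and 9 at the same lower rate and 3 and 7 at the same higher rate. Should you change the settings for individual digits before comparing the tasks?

No change is needed. Unequal visibility is a concern when the hard items share a response in one task but fall under different responses in the other. That happens with an overlaid O, T and X mask, which hides 1 and 7 best and typically leaves shape ahead. The likely reason is that observers answer "straight" after seeing nothing, although shape may also need less information. In that case, you would model item visibility before interpreting the gap.

Now sort your own digits by response. Straight contains the harder 1 and the easier 7, while round contains the easier 3 and the harder 9. Below 5 contains 1 and 3, and above 5 contains 7 and 9. Every response therefore has one hard digit and one easy digit. Both tasks use the same items, and seeing nothing favours neither answer in either task.

Present the digits equally often, calibrate on pooled accuracy, and keep the display settings identical. Then compare the two judgements within observers as you intended.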